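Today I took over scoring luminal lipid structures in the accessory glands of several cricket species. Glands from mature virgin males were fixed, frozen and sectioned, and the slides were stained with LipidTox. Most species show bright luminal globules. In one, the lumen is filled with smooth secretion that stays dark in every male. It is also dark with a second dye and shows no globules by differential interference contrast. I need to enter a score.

A rushed "absent" can mistake dye exclusion for missing lipid when glands are stained whole, since one species' wall may block a dye that its relatives admit. These glands, however, were sectioned before staining, so the dye lay directly on the secretion. Puncturing would add nothing. The contents are still on the slide, the other species stain after the same processing, and the second dye and transmitted light agree. I will score this species absent, meaning no detectable neutral lipid structures, without ruling out polar or finely dispersed lipid.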